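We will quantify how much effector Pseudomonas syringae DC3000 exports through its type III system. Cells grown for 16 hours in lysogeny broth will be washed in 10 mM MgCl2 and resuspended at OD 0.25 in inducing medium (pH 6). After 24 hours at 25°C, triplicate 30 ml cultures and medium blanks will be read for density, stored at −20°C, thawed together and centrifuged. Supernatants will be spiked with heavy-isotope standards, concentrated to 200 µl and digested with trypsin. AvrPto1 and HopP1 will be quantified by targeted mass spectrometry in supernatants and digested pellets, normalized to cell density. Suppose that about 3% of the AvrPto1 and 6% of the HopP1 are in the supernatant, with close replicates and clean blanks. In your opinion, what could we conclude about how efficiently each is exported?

Let's follow a cell from the flask to the centrifuge. We want the supernatant to contain only what living cells exported, but we freeze the whole culture at −20°C and thaw it before separating cells from medium. Slow freezing without added cryoprotectant damages bacterial envelopes, so some stored effector will leak into the fraction that we call secreted. Any lysis during the 24-hour incubation adds to this.

How much leakage would matter? If just 3% of the cells released their contents, we would account for all the supernatant AvrPto1, and about 6% would account for the HopP1. Damage on that scale or greater is entirely plausible after such a freeze and thaw. Our blanks contain no cells, so they cannot reveal it. Density was read before freezing, the heavy standards go in after the leak, and replicates treated alike will leak alike.

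Could we at least keep the twofold comparison, since both proteins come from the same cells? That requires leakage to contribute equally to both, yet release depends on size, solubility and association with chaperones or membranes. Even equal leakage would add to both figures and would not cancel. With two percentage points of leakage, the true values would be about 1% and 4%, a fourfold difference. With unequal leakage, there might be no difference in export at all.

So we can conclude only that 3% and 6% were soluble outside the cells after thawing. We cannot call these export efficiencies or say that HopP1 is exported twice as well. We should centrifuge the cultures fresh, filter the supernatants and only then freeze the separate fractions. We should also measure a cytoplasmic protein in both fractions and run a secretion-defective strain, such as ΔhrcC, alongside. The extracellular fraction above that strain's background, at comparable lysis, is what we could attribute to type III export.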